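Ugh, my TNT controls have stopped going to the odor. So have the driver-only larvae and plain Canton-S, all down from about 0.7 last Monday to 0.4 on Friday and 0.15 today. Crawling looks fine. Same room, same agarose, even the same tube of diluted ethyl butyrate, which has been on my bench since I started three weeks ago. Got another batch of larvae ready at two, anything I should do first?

Make a fresh ethyl butyrate dilution from the stock bottle. It's very volatile, so a tube opened repeatedly for three weeks has probably lost much of its odor, which fits a steady decline in every genotype with normal crawling.

1. Before two, make your usual concentration in fresh solvent, in a glass vial with a tight PTFE-lined cap. Mix well, especially if it's paraffin oil. Keep the old tube for comparison.
2. Run Canton-S first, with about three plates each of fresh and old dilution. Load the odor just before the larvae and close the lid promptly. If fresh gives about 0.7 and old stays low, carry on with your experiment.
3. If both fail, try another attractant, such as pentyl acetate. A good response points to your ethyl butyrate stock, so open or borrow another bottle.
4. If that fails too, look at the larvae, since aging or crowded cultures can shift what you collect. Use feeding third instars from the food, avoiding wanderers, and rinse them well.

From now on, dilute fresh each day and start each session with a Canton-S plate. If the old tube is the culprit, repeat everything since last Monday, and check earlier runs against their same-day controls, because weak odor can either hide or exaggerate a TNT phenotype.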